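An HIV antibody may block 35% of a strain's infectivity and get no further, however much is added. A rule demanding 50% calls that strain resistant, so real activity goes unrecorded and the antibody looks narrower than it is.

Similarly, software that counts cell clones may demand a close match between DNA reads and a reference genome. An abundant clone can vanish, possibly because its identifying sequence differs from the reference. Both rules demand something that one class of true cases lacks.

**Exercise**

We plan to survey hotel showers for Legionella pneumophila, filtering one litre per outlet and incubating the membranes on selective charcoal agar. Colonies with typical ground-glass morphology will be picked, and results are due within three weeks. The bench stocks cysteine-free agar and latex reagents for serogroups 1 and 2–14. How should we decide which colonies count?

**Solution**

The stocked tests would make two typical traits compulsory. Cysteine dependence corresponds to the 50% threshold, and latex reactivity to the reference match. A strain lacking them would be missed at every outlet, and colonised showers could appear clear.

Such strains occur in groundwater tested in Legiolert culture trays. For unknown reasons, some L. pneumophila grow slowly and sparsely without cysteine, even on subculture, and react with neither latex. In showers this is only a suspicion, which identifying the rejects would settle.

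There is no numerical cutoff to relax here, so use an independent method. Record typical colonies with that pattern as presumptive L. pneumophila. Run qPCR for the species' mip gene, or duplicate MALDI mass spectrometry requiring at least one score above 2.00, and count the colony if either identifies it.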